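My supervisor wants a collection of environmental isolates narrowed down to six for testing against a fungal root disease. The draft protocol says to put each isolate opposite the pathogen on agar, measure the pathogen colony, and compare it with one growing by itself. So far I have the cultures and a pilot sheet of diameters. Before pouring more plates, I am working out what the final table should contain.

What would a small colony tell me? It would show slowed growth, but the fungus might resume once the isolate was gone. A large one could have lysed late and be dead. My table therefore needs a survival column beside the inhibition column.

To fill it, I will finish each coculture by replating a standard plug of pathogen, always from the same position and away from the antagonist. Unimpressive pairings must be included, or I will miss the killers among them. Once plugs from pathogen-only plates are growing well, I will divide each treatment's new growth by theirs and multiply by 100. A zero points to killing, unless the antagonist came along and is still suppressing it.

Both columns must be repeated for a second pathogen strain, with at least three plates per pairing, as lethality may not carry over. I also want a harmless neighbor as my baseline, since that alone might take a fifth or so off the diameter.

Safe isolates that stop one strain regrowing and beat that baseline on the other come first. There is no validated weighting, so I will reserve places for strong reversible inhibitors and let the plants decide.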